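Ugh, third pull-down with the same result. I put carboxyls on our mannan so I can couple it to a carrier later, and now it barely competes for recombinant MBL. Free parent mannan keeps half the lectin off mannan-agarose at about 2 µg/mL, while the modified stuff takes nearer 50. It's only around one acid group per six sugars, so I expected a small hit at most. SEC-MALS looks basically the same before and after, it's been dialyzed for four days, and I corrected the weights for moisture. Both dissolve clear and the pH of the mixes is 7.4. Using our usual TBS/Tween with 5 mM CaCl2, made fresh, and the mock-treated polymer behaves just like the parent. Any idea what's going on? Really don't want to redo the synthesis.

Check calcium before remaking anything. At 5 mM, carboxylated mannan can look disproportionately weak with MBL, and more calcium can recover part of the loss. It isn't depletion, since you have only about 0.05 mM carboxylate, but may be local calcium association or charge screening. This applies to TEMPO-oxidized mannan and is less certain for other chemistries.

Titrate both polymers at 5, 30 and 100 mM CaCl2, washes included, with no-competitor and excess-EDTA controls. Compare IC50s where their ratio levels off. Also try 5 mM calcium plus 75 mM extra NaCl, since recovery matching 30 mM suggests screening. For physiological use, also measure near 1.2 mM.

Any remaining gap may be damaged sites. MBL needs free 3- and 4-hydroxyls on terminal mannoses, which can react first, and losing some weakens multivalent binding sharply without changing the SEC-MALS. That is especially plausible with carboxymethylation or periodate/chlorite, while TEMPO spares those hydroxyls.

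To separate damage from charge, cap a few milligrams with excess ethanolamine using DMTMM or EDC/NHS, dialyze, and confirm that the charge has dropped. Run threefold dilutions from 0.2 to 200 µg/mL alongside uncapped material and identically treated parent. Recovery points to charge, so coupling and then capping could rescue the batch. No recovery points to blocked or destroyed sites.

Even then, try a small carrier coupling. Your polymer still binds, and several chains on one carrier may regain enough avidity. Compare at equal carbohydrate concentrations, with a carrier-only control.

If that fails, aim for one acid per 20 to 30 sugars, which still leaves several handles on a typical chain, or couple the parent directly by light CDAP activation or reductive amination at its reducing end, if free.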